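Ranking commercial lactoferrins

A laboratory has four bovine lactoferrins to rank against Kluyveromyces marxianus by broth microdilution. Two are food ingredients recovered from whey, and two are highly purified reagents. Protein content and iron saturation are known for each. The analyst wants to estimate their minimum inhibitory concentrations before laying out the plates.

Begin by measuring fragment content, running 2 and 100 μg of each product on SDS-PAGE. The overloaded lane exposes minor fragments, which may be far more antifungal than their parent. Counting empty iron sites misses this: intact material can need about 16 times the dose, even when stripped of more iron. Few products underpin that estimate, so assay each untreated, depleted and loaded, comparing sources at similar saturation and iron states within each source. Both comparisons are necessary, because a powder's activity may withstand dialysis and disappear on iron loading yet still involve fragments.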